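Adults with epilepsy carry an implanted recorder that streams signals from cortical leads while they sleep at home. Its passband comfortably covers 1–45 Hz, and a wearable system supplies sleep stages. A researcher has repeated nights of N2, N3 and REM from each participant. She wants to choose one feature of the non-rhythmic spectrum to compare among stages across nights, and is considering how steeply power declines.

Question 1. Which feature should she choose, and how is it calculated?

She should choose knee frequency, which locates the bend in an intracranial spectrum and tends to be far lower in N3 than in N2 or REM. She fits peaks together with log10 P(f) = b − log10(k + f^χ), then computes k^(1/χ).

Question 2. Will χ peak in N3, like broadband steepness, or in REM, as 30–45 Hz steepness often does?

It should do neither, remaining about level across all three stages. A straight line responds to where the decline begins as well as to its rate. An earlier bend therefore steepens the line without changing χ, and does not by itself show stronger inhibition.

Question 3. What must she verify?

The pattern rests on sparse evidence from brief recordings, so she should check that it recurs across nights. She should confirm visible bends, knees within 1–45 Hz, and a lower BIC than with k = 0. She should also examine the slope below each knee and test χ against predefined equivalence bounds.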